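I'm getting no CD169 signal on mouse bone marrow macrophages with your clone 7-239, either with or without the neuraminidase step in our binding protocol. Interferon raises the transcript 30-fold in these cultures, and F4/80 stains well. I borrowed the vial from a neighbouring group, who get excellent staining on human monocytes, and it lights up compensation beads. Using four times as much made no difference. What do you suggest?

The likeliest problem is species mismatch. Clone 7-239 is an anti-human CD169 antibody, so you need one against mouse, such as 3D6.112 or SER-4. That explains why it works on your neighbours' monocytes and why neither extra antibody nor neuraminidase helps. Compensation beads capture antibodies regardless of specificity, so they only show that the conjugate is fluorescent.

For the next run, I'd use 3D6.112 in PE or APC, since macrophages are quite autofluorescent in the FITC channel.

- Compare untreated cells with cells given interferon for 24 to 48 hours, as surface protein lags behind transcript.
- Lift them with cold PBS containing 2 to 5 mM EDTA, avoiding trypsin.
- Block with anti-mouse CD16/32 for ten minutes, then stain for 30 minutes at 4°C. Titrate around the datasheet recommendation, with roughly 0.5 to 5 µg/mL as a starting range.
- Include F4/80, a viability dye and an FMO for each condition, because interferon can shift the background. If you use an isotype control, change it to match the new rat antibody.
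- Keep the mock and neuraminidase arms for this first run, to see whether cis sialic acids affect the new clone's staining.

You should see a clear increase after interferon. If it is still blank, try the new antibody on a frozen mouse spleen or lymph node section, where marginal metallophilic and subcapsular sinus macrophages, respectively, are strongly positive. If those stain, check your cultures by permeabilised staining or a blot with a mouse-reactive antibody, to distinguish intracellular protein from little protein at all.

When you return to the binding assay, stain for CD169 in a parallel well, because both 3D6.112 and SER-4 can block ligand binding. That also makes an unlabelled version, at around 10 µg/mL, a useful control for showing that binding depends on CD169.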